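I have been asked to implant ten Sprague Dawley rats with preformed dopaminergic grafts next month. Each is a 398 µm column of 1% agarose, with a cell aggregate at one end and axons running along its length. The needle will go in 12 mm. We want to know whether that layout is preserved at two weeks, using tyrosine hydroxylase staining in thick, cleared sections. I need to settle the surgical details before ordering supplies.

The natural first choice is a fine, open needle, eased back over a stationary plunger. It sounds harmless, but in rat brain it occasionally leaves these grafts with squashed aggregates and wavy axons. That comes from limited qualitative histology, and it is enough to change my plan. The damage is there straight away and is visible in sections that contain the graft uncut. If I met it at two weeks, I could easily mistake it for degeneration.

One possible cause is that the open tip cores the brain on the way down and the plug presses on the gel. I will cover the tip. Sheathed grafts keep their cell body and axon zones distinct, without visible compaction, though the supporting histology is modest and includes no side-by-side test.

I need Isoplast 2510 tubing, 559 µm inside and 686 µm outside, cut into 2 cm lengths. I will close one end of each with an electric bag sealer, trim the seal to 0.5 mm, and cut it three times parallel to the tubing to vent and weaken it.

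At surgery, I will load the graft into a needle measuring 420 µm inside and 534 µm outside, slide on the sheath, and attach the needle to the syringe on the stereotactic frame. After opening the dura, I will advance 12 mm. With the needle fixed, I will pull the sheath upward with forceps to break the seal. Then a stationary arm will hold the plunger while I withdraw the needle and sheath.

The assembly will be about 150 µm wider, with an unsettled effect on brain injury. Since graft architecture is our endpoint, I accept that. I will order the tubing today and prepare sheaths for all ten rats, plus spares.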